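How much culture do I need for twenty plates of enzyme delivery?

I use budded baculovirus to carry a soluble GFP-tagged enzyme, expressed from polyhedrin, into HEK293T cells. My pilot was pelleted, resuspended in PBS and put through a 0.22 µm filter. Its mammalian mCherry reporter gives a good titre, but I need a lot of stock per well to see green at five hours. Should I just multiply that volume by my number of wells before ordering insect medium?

Hold the order, because you may be scaling up an avoidable loss. Passing concentrated baculovirus through a filter can greatly reduce how much free protein it delivers. The genomes still arrive, which is why a good mCherry titre offers no reassurance. Switching to 0.45 µm is not a dependable fix.

Make another small batch with the filtration moved ahead of concentration. Clear the culture (4,000 × g, 10 minutes), run the supernatant through 0.45 µm PVDF, and pellet in sterile tubes (80,000 × g, 90 minutes). Ease the pellet from 35 mL into 1 mL of ice-cold sterile PBS, pH 7.4, and aliquot directly. Set up a sterility culture and start over if it grows.

Now find the volume per well that gives enough cellular GFP at five hours. Multiply by your well count, then by 35, to get the supernatant volume required, and add a margin.

Don't try to correct the old pilot arithmetically, as no general loss factor exists. To learn yours, filter part of the new stock and compare green signals at matched, non-saturating transducing doses.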